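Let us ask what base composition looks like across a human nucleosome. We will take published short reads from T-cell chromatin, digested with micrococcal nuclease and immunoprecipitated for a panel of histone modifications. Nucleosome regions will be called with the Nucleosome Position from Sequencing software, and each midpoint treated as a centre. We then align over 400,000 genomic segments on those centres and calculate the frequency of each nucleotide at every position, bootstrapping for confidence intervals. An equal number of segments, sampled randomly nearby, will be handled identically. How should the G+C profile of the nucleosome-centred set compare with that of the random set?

Let's follow the DNA from the chromatin. The nuclease preferentially cuts AT-rich sequence, so we lose linkers and some AT-rich cores. Immunoprecipitation then leaves unmarked nucleosomes behind, often favouring GC-rich regulatory regions. Amplification and mapping remove further fragments, including compositional extremes and repeats.

Could regional selection create the whole difference? Our random segments come from nearby, so they share most of that background, and regional richness alone cannot produce a nucleosome-wide peak. Digestion and amplification are different because they act on individual fragments, which our random set never experiences. They could contribute appreciably, but they mostly push in the same direction as the histones, which disfavour stiff poly(dA:dT) tracts. They therefore affect the size and interpretation of the peak without being likely to reverse it.

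Finally, we turn read ends into smoothed regions and take midpoints. Errors of several bases or more will blur ten-base periodicity while preserving a feature 147 bases wide.

We should see G+C rise across the core, by roughly a few percentage points, and fall towards or below baseline in the linkers. The random profile should be essentially flat at the local average. Attributing that whole rise to histone preference would require a digested naked-DNA control.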